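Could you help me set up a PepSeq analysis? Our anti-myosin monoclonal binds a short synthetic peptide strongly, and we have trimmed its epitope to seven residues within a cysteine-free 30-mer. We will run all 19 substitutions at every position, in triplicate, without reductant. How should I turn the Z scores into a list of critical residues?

A conformational epitope is the usual fear, but strong binding to a short peptide disposes of that. Think instead about reading every loss as damage to the site you changed. When a score reflects recovery of an entire molecule, some replacements can depress it from anywhere. Your scan puts cysteine at every position, so a rule based on the worst substitution could label much of the flank critical.

Expect cysteine to reduce PepSeq enrichment wherever it sits, with no bonus from dimerisation. The evidence is narrow and the cause unproven. Other flanking changes can swing Z widely either way, with no reliable pattern by residue.

Require most substitutions to abolish binding. For a strongly enriched parent, a working rule is mean Z below 5 for at least 12 of the 19. Measure the cysteine penalty as the median ratio of flanking cysteine-variant Z to wild-type Z, and check that your critical positions fall within the seven trimmed residues.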